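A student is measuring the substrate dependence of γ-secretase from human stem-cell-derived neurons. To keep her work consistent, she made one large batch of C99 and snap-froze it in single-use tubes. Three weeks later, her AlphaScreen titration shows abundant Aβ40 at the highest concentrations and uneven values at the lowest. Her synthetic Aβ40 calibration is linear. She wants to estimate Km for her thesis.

AlphaScreen counts arise when antibodies bring donor and acceptor beads together, ideally on one Aβ molecule. Beads attached to different molecules in an aggregate can also produce light.

**Question 1. Do her calibration and strong activity justify fitting the data?**

They do not. C99 frozen for more than about a week can support a high plateau while low points become unreliable. Aggregation is the presumed reason, and synthetic Aβ does not recreate the effect.

**Question 2. How can she tell whether her readings reflect concentration?**

She should serially dilute low-substrate reactions and read them within the linear range against C99-matched standards. Calculated concentration × dilution factor should be constant within replicate error. This direct check matters because the storage effect has only qualitative support from one laboratory.

**Question 3. Which change would help most?**

She should make C99 anew for every titration, starting reactions as soon as it is eluted, neutralized and quantified. After reading promptly and confirming proportional dilution, she can fit v = Vmax[S]/(Km + [S]) to obtain an apparent Km for Aβ40.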